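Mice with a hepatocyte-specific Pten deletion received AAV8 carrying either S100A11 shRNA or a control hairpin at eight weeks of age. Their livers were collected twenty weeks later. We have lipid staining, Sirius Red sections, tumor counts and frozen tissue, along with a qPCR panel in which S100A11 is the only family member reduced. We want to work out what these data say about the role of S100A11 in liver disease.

Each outcome reflects every protein the treatment changed. At steady state, protein abundance equals mRNA × translation rate per transcript ÷ degradation rate constant. Because qPCR measures only the first term, a protein can fall unnoticed. S100A10 can do so during sustained hepatic S100A11 knockdown, even when it survives a few days of silencing in culture.

It follows that you need paralog-specific blots and RT-qPCR for both genes in the same livers. For each normalized signal, calculate R = treated mean ÷ control mean. An S100A10 protein R clearly below one, with an mRNA R near one, suggests post-transcriptional loss.

The observed effect then equals the S100A11 contribution plus the S100A10 contribution plus their interaction. S100A10 loss reduces fibrosis and promotes tumors in fatty liver, so it may enlarge the fibrosis benefit and cancel tumor protection. Labs disagree on its sign for steatosis, so determine that with an S100A10-only knockdown in your model. The unknown interaction rules out simple subtraction, and attribution requires restoring S100A10.

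Evidence for this coupling is thin, so let your own blots decide whether it applies.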